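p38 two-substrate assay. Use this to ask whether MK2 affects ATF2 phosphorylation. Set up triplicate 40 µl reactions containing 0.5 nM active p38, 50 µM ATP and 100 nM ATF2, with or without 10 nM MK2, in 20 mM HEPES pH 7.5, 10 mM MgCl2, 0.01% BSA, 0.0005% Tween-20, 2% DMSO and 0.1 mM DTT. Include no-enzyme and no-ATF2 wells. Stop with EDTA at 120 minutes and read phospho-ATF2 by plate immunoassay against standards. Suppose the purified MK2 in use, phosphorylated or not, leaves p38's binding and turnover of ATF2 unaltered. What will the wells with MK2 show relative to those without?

Wells with MK2 will show the same phospho-ATF2 as wells without it, within the scatter of the triplicates. Both should read above the no-enzyme and no-ATF2 wells, which will remain at background.

Since this MK2 leaves p38's binding and turnover of ATF2 unchanged, the remaining way for it to lower the signal would be to drain the shared ATP over the two hours. The amounts rule that out. Each well holds 2,000 pmol of ATP, 4 pmol of ATF2 and, where added, 0.4 pmol of MK2. Even complete phosphorylation of two or three sites on each protein would consume roughly 9 to 13 pmol, less than 1% of the supply, and MK2's share would be only about 1 pmol. Background hydrolysis by such dilute kinases should also leave most of the ATP intact.

ATF2 is therefore phosphorylated at effectively the same rate in both conditions. Expect a ratio of about 1 after background subtraction, and record it as no effect of 10 nM MK2 under these conditions.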